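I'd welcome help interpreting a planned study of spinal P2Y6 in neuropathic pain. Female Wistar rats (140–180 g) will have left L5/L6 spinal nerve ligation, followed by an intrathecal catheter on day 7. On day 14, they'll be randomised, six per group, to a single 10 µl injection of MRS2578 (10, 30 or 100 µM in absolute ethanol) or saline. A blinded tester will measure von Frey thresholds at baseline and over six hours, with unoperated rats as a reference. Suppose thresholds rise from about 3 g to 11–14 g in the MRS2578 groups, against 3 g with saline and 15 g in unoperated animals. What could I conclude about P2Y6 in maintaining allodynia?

You couldn't conclude anything about P2Y6, because only the MRS2578 groups receive ethanol. Absolute ethanol is neurolytic, and 10 µl is substantial relative to the small volume of fluid around a rat's lumbar cord. It could damage sensory and motor roots enough to raise thresholds to 11–14 g by itself. Saline controls for the catheter and injection, but not for that injury, and similar thresholds across a tenfold dose range would fit a solvent effect.

Reformulate the drug in a tolerated vehicle, such as dilute DMSO, give controls the identical vehicle, and check motor function. A reversal under those conditions would support a role for P2Y6 in maintaining allodynia.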